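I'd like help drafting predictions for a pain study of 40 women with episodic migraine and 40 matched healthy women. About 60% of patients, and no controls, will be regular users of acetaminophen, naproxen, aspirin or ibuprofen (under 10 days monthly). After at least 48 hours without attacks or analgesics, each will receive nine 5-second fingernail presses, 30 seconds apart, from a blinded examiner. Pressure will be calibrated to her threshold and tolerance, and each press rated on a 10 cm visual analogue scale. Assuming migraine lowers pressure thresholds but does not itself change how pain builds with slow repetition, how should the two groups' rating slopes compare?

A rating slope measures how pain changes across identical stimuli. Classical spinal wind-up needs stimuli arriving roughly every three seconds or faster, so presses 30 seconds apart allow most of it to decay. Any remaining trend reflects slower processes, such as local tenderness, habituation and expectation. Calibrating pressure to each woman's threshold and tolerance should put both groups at about the same starting rating, even though the patients need less force to get there.

Painkiller use deserves a moment's thought because only the patients have it. To create a slope difference, the drugs would have to remain active at testing or have caused a lasting change in pain processing. Acetaminophen and ibuprofen have half-lives of roughly two to three hours and will be essentially gone after 48 hours. Aspirin's lasting action is on platelets, and its analgesia wears off within hours. Naproxen clears more slowly, leaving very roughly a tenth of its peak level, but such a remnant should do little to brief pressure pain in uninflamed tissue, and calibration would absorb a small shift in sensitivity. Lasting sensitisation is associated with medication overuse, defined for these drugs as 15 or more days a month, and your patients are well below that. Their medication is therefore unlikely to separate the slopes.

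On your assumption, **the two groups should have about the same slope**. Ratings may rise modestly over the nine presses, but the lines should be parallel and largely overlapping. The migraine difference should appear in the lower pressure thresholds and, probably, the lower calibrated pressures.

You could write: "Women with migraine will have lower pressure pain thresholds than controls, but ratings of individually calibrated presses will change at a similar rate in both groups." Test this with the group-by-press interaction in a mixed model, and report the slope difference with its confidence interval.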